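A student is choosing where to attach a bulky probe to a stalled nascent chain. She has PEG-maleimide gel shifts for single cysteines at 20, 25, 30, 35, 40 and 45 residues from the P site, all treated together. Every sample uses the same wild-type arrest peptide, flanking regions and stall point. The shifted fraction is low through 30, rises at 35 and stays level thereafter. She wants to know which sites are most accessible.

A cysteine's labelled fraction reflects both its exposure and the ceiling that its construct reaches outside the ribosome. Write this approximately as f(d) = P × a(d), where d is distance from the P site, P is the ceiling, and a runs from zero for protected sites to one for exposed sites.

For two measurements, it follows that f₁/f₂ = (P₁/P₂) × (a₁/a₂). When different peptide variants are compared, P₁/P₂ can be far from one. An extended variant with a low ceiling may then seem more buried than a compact variant, and each needs scaling to its own plateau.

Here all the sites belong to one peptide background, whose outer positions settle at a single level. Thus P₁ = P₂, and the expression reduces to f₁/f₂ = a₁/a₂. The raw fractions already have the right order.

She can simply calculate shifted/(shifted + unshifted) after background subtraction and rank the sites. Positions 35, 40 and 45 are the most accessible, and any of them is a reasonable candidate for her probe.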